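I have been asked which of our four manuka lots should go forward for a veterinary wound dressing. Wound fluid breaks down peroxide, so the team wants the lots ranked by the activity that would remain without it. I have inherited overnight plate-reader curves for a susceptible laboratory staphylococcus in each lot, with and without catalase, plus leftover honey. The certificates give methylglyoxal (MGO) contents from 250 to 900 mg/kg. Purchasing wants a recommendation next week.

My ranking depends on what the catalase removed. It can weaken inhibition by MGO as well as destroy peroxide, so the catalase wells may understate non-peroxide activity, perhaps unequally across lots. The evidence is limited and there is no general correction factor. I need to measure the effect myself.

First, I will make an artificial honey matched to each lot's MGO content. These are the essential additions, because neither catalase alone nor a peroxide spike would expose the problem.

Second, I will dilute real and artificial honeys identically across 1–32% w/v, with and without catalase, and inoculate at about 1,000 cells/mL. I will include untreated, catalase-only and sugar-only wells, and add doses where delays are measurable. I will use the least catalase that clears a peroxide spike in honey and test an equal mass of albumin, since rescue by albumin would suggest protein binding.

Third, I will record a full 24 hours, because dilute manuka mostly postpones growth without lowering final density. Each delay, D, is the time to 10% of the untreated maximum blank-corrected OD, minus that time in broth with the same catalase treatment. Wells that never cross get reported as over 24 hours and stay out of the subtraction.

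Fourth, I will calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase) at each dose. The peroxide share runs roughly from (P − R)/D(honey) to P/D(honey). The non-peroxide delay I need therefore lies between D(honey + catalase) and that value plus R. If P does not exceed R beyond replicate error, I have shown no peroxide contribution.

Finally, I will rank those ranges at a common dose and treat overlaps as unresolved. The unvalidated adjustment assumes that delays add and that MGO acts alike in both honeys, so I will check it against measured peroxide production. I will also tell purchasing that a broth ranking does not establish performance in wounds.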